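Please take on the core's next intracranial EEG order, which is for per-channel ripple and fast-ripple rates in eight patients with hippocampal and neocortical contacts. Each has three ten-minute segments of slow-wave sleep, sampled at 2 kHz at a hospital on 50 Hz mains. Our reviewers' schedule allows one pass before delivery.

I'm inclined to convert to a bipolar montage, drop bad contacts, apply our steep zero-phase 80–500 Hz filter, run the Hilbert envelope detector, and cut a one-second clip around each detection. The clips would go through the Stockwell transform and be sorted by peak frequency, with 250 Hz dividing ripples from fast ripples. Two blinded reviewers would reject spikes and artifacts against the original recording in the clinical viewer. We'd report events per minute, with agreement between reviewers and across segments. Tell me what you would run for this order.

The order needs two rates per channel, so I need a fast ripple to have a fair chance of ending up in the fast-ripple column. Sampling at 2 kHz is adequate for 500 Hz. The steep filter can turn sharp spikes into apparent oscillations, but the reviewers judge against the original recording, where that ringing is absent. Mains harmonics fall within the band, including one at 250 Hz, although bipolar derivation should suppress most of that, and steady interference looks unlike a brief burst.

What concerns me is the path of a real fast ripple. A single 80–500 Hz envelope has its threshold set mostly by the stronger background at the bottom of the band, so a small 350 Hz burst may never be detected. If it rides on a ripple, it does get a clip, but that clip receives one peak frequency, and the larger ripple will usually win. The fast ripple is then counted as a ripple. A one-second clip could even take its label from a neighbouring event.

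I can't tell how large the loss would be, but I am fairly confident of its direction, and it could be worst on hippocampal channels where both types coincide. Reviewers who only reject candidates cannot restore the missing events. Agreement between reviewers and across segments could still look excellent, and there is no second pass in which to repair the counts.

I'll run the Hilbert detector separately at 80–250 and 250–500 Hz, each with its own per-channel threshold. That protects the fast-ripple column, which leaves the question of what else could land in the ripple column. Crossing threshold shows that an event has energy above 80 Hz, without showing that its peak is there. A gamma burst lasting a few cycles is spectrally wide enough to spill over the edge, however sharp the filter. Reviewers would have no reason to reject it as an artifact. Ripple rates therefore risk being too high, by an amount I can only measure by looking below the cutoff.

I'll cut the clips from the unfiltered bipolar recording and examine the Stockwell spectrum during each event, searching down to 60 Hz to stay above the mains. Distinct peaks under 80 Hz will be tallied as gamma, those from 80 to under 250 Hz as ripples, and those from 250 to 500 Hz as fast ripples, with coincident peaks each counted. I'll check borderline events against raw cycle spacing. The labelled list will then go to the reviewers once, and I'll report three rates per channel.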